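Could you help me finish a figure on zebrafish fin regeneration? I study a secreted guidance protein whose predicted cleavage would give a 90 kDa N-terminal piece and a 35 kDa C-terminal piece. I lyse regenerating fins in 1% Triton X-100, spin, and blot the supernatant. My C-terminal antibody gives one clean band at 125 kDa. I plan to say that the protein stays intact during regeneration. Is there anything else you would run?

Probe for the N-terminal piece and examine the material you spun out before calling the protein intact. Triton might extract the precursor well and a fragment poorly, which would give your single band even with substantial cleavage.

Fly Slit is the reason for caution. Depending on the lab, its C-terminal fragment is either readily seen around 80 kDa without collagenase or seldom seen until digestion brings it out around 40 kDa. Nobody knows why. Matrix retention is a tentative explanation, so you need to test whether it applies in fins.

1. Blot with antibodies against both ends, reading the whole lane in case the predicted sizes are wrong. A specific 90 kDa N-terminal band indicates cleavage by itself. Record your extraction conditions.
2. Heat the Triton-insoluble pellet in SDS and blot that extract.
3. Gently dissociate fresh tissue. The fly recipe uses about 75 embryos, 500 µL of M3 medium, and about six loose Dounce strokes without twisting. Substitute a medium suited to fish cells and recalibrate, easing off if tubulin appears in the medium.
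4. Centrifuge for five minutes at 4,000 × g and save the medium for blotting. If you concentrate it, use a cutoff far below 35 kDa.
5. Wash the cells and suspend them in 20 µL of PBS. As a starting condition, digest with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Leave the enzyme out of a matched tube.
6. Centrifuge for seven minutes at 4,000 × g, then run each supernatant and lysed pellet.
7. Treat soluble full-length protein with collagenase to see whether the enzyme itself creates the band.

A digestion-dependent fragment would support retention without measuring it or excluding degradation. For now, your legend should say that no C-terminal fragment was detected in cleared lysate and that its recovery was untested.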